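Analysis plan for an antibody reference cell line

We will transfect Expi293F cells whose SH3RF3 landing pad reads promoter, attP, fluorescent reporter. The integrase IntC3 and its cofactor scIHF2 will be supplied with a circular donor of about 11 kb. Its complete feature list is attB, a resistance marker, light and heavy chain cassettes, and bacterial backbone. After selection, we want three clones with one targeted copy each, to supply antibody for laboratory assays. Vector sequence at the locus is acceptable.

We will use the standard attB junction screen. The integrase joins DNA elements called att sites, and attB is the natural partner of the pad's attP. That screen misleads at this pad when an antibody donor of this size also carries attL, because most selected, targeted clones then contain the entire plasmid inserted through attL. Our donor has attB alone, so that route does not exist.

1. We will draw the plasmid opened at attB and placed between the pad promoter and reporter. Recombination creates a hybrid site at each end, giving promoter, attR, marker, antibody cassettes, backbone, attL, reporter. The backbone belongs on the map because a single crossover inserts the whole circle.

2. We will design one primer pair for each junction. The first will run from the pad promoter into the marker, and the second from the end of the backbone into the reporter. Parental DNA and water will serve as negative controls.

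3. We will isolate resistant colonies with the expected fluorescence and expand them as single-cell clones. We will pick several times as many as we need, since neither resistance nor fluorescence proves that the donor is at the pad.

4. We will run both junction reactions on each clone, compare the product sizes with the map, and sequence the bands. Clones lacking either junction will be set aside.

5. We will confirm the order of the marker and both antibody genes by overlapping PCRs, since correct ends do not guarantee an intact interior.

6. We will assess copy number by Southern blot on 20 μg of genomic DNA. The probed fragment will extend from the donor into the genomic flank, so that copies elsewhere give bands of other sizes.

We will bank the first three clones that show both expected junctions, an intact interior and a single copy.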